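Calibrated filaments are meant to find the lightest touch from which a rat withdraws. A set for paws may end at 15 grams. But the chin of a feeding rat often needs more, so with that set you could call a perfectly sensitive chin numb.

Now consider selecting Bacillus mutants that bypass a lost route for assimilating ammonium. Standard agar, formulated for the efficient native route, can yield none. Supply about five times the ammonium and they appear. In both cases, a level inherited from an easier job turns "needs more" into "cannot".

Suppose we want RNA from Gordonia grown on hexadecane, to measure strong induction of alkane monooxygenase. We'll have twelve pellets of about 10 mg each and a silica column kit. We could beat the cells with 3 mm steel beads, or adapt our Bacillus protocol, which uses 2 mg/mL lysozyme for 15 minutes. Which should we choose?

That lysozyme dose is inherited too, like the paw filaments and the standard agar, and a less susceptible cell may show nothing at it. Try it unchanged and you'll probably declare the waxy envelope enzyme-proof. You'll then turn to the beads, which mostly give degraded RNA or none, the damage probably coming from shear.

Choose the enzyme, but use an amount known to work in this genus. Give each drained pellet 100 µL of 40 mg/mL lysozyme for one hour at 37 °C. You need no detergent. Then add the kit's lysis buffer and run the column, without substituting TRIzol. Nearly every preparation should be intact.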